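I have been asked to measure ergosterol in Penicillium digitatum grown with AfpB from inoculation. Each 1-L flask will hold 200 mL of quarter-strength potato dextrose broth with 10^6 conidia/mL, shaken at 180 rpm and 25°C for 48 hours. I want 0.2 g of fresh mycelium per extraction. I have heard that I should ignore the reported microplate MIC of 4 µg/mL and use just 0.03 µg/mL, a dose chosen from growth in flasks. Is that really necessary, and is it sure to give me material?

Yes on both counts, for the strain in which this behaviour is known. In these flasks, even 0.25 µg/mL, a sixteenth of the plate MIC, leaves no measurable growth at 48 hours. My instinctive quarter-MIC dose would give me nothing to extract. At 0.03 µg/mL there is mycelium to harvest, though only about 5% of the untreated amount.

That means roughly 0.05 g per flask, so I need to pool four flasks per extraction. Three replicates will take twelve treated flasks, plus controls. Any sterol difference will mix AfpB's direct effects with those of stunted growth, and I must describe it that way.

What I cannot promise is that our isolate behaves identically. Using one protein batch and spore suspension, I can run a plate MIC beside four flasks (untreated, MIC/4, MIC/32 and MIC/256) and weigh the mycelium at 48 hours. If MIC/4 yields too little while the control thrives, I will try replicated halvings from the lowest dose that yielded too little.

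I will run that check first and provisionally book the shaker for twelve flasks at 0.03 µg/mL.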